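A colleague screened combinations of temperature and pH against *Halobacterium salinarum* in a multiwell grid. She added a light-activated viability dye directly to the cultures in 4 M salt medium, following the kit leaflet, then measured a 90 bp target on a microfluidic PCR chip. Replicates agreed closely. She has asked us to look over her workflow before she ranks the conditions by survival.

Repeat the screen using spheroplasts and an amplicon near 580 bp, since dead cells will otherwise pass as survivors. Brine weakens propidium monoazide, and the S-layer probably limits its access. Before dyeing, give cells 10 minutes with 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose. The S-layer comes apart while sucrose-supported live cells retain their signal.

Anticipate roughly three cycles of suppression from spheroplasts with short amplicons, six from long amplicons without EDTA, and over 10 from both. Evidence beyond one strain is lacking, so run live and killed controls on the chip.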